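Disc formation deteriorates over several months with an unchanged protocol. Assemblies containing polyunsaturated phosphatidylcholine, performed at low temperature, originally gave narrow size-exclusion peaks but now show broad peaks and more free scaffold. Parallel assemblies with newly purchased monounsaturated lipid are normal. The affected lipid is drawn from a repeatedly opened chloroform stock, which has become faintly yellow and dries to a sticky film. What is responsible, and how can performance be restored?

The polyunsaturated lipid has almost certainly oxidised. Each opening admits oxygen and moisture, and the resulting peroxides, shortened chains and cross-linked products pack poorly, giving mixed particle sizes and leftover scaffold. Yellowing is the strongest clue, since even fresh unsaturated lipids can dry to a tacky film. Hydrolysis in aged, acidic chloroform may contribute, and evaporation may have shifted your lipid ratio, but replacing the stock fixes all three.

1. Discard the stock and buy the same lipid in small sealed ampoules. Antioxidants, extra drying and adding more lipid will not undo the damage.
2. Divide each ampoule into single-use portions in glass with PTFE-lined caps, using fresh, stabilised chloroform. Store them dark under argon at −20 °C or below, use them within a few months, and warm them before opening to prevent condensation.
3. Add BHT at about 0.1 mol% of lipid if your downstream assay tolerates it.
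4. Dry under nitrogen, then under vacuum for at least two hours, and dissolve promptly in degassed cholate buffer. Include 0.1 to 0.5 mM EDTA if compatible, because trace metals drive oxidation, and avoid heat or prolonged sonication.
5. Keep your original ratio and low assembly temperature, and use the discs within a few days.

To confirm the diagnosis, assemble small batches from old and new lipid side by side with the same scaffold and buffers. A narrow peak with only the new lipid settles it. For a quicker check, dry a little of each, redissolve in ethanol and compare their UV spectra. Increased absorbance near 234 nm indicates conjugated dienes from oxidation, while thin-layer chromatography will reveal lysolipid.

If fresh lipid also gives broad peaks, measure its concentration by phosphate assay and try ratios 10 to 20% either side of your usual value. If the experiment allows, blending it with POPC makes assembly more forgiving. Repeat any important measurements made with recent batches, since oxidised lipids can also modify the embedded protein.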